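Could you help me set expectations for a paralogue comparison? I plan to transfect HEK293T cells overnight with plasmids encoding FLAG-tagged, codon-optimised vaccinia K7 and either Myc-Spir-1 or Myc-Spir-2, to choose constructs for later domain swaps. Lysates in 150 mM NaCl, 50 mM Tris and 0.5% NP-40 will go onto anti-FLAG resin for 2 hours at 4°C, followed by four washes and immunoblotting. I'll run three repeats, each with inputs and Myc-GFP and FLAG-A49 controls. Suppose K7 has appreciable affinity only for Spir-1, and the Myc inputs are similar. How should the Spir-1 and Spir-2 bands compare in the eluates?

The resin captures FLAG-K7, so a Myc protein should survive four washes only if it is associated with the bait. Your mild buffer should preserve that binding, and with similar inputs and K7 recovery, the shared Myc tag makes the bands directly comparable. Could Spir-2 ride along by pairing with endogenous Spir-1? A substantial band would require stable mixed complexes and plenty of native Spir-1, which should be scarce beside your overexpressed proteins, so this is unlikely to blur the comparison.

Expect a clear Spir-1 band in the K7 eluates across your repeats, with Spir-2 absent or faint, close to the background in the Myc-GFP and FLAG-A49 controls.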